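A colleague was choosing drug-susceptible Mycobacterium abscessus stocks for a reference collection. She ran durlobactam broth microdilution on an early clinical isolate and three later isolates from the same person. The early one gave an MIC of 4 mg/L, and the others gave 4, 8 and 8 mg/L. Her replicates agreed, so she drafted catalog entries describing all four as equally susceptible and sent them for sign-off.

Hold the entries until the stocks have been compared by agar dilution. Acquired durlobactam resistance, particularly through loss of the penicillin-binding protein PonA1, can lift the agar MIC more than sixteenfold while broth moves by one dilution or none. Her readings would therefore look the same whether or not a stock had become resistant, and their agreement shows only that the assay is repeatable.

She should fill 48-well plates with Middlebrook 7H10 agar containing twofold drug steps from 1 to at least 128 mg/L, leaving some wells drug-free. All four stocks and the type strain go on together, as 15 µL spots at OD600 0.05. After five days at 37 °C, she should read the lowest concentration without visible growth, using a haze rule fixed beforehand. The type strain should give about 8 mg/L.

Any stock at least fourfold above the early isolate in independent runs should be cataloged as having reduced susceptibility, then sequenced to check relatedness and ponA1. That cutoff is provisional, since the evidence comes from one laboratory strain background.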